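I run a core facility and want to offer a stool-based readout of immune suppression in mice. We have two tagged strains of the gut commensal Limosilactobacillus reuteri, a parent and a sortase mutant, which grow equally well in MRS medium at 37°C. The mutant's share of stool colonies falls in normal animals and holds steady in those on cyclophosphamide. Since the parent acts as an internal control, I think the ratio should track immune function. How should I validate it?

The ratio might also be acting as a thermometer. An internal control cancels only influences that affect both strains equally, and a mutant can match its parent at 37°C yet falter at 38°C. Normal mice come near that each night, whereas cyclophosphamide can leave them about a degree cooler.

Start by culturing both strains and a complemented mutant at 36, 37, 38 and 39°C, on agar and in broth, with temperatures confirmed to within 0.2°C. From three or more independent runs, divide the mutant's growth rate by the parent's. Map any downturn at half-degree intervals.

Lay that curve against day and night core recordings from dosed and vehicle mice. A mutant that does worse at vehicle temperatures is a poor reporter of immunity.

Finally, see whether the stool signal survives when dosed mice are warmed to control temperatures, and whether a verified immune depletion reproduces it without cooling. The depletion matters because cyclophosphamide also disturbs the gut lining and flora. Rescue by cooling is suggested only by limited work on fungi in lungs, so treat it as a possibility to test.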